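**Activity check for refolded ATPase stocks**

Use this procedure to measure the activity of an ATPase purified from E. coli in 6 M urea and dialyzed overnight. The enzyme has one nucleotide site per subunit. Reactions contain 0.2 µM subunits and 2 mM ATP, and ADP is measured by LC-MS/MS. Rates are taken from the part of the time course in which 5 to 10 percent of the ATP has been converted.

1. Compare the product with the protein's capacity. Refolded Synechocystis PspA can show ATP and ADP traces with none added, so assays that depend on tiny unlabeled signals need extracts of untreated protein. Here the working range is 100 to 200 µM ADP, at least 500 times what the enzyme could hold. Neither bound nucleotide nor trace contamination could supply that much, so omit the extra extraction.

2. Prepare the reactions and a matching ATP-only blank. ATP stocks contain some ADP and slowly form more, and this is the background that counts at this scale.

3. Incubate and quench both on the same schedule, so that spontaneous hydrolysis has equal time in each.

4. Dilute the extracts into the calibrated range and quantify ADP, since concentrated samples can saturate the detector. Confirm that the reactions lie far above the blank, which shows that spontaneous breakdown cannot explain the product.

5. Subtract the blank at each time point and fit the slope. Divide by the subunit concentration so that stocks can be compared, and record that rate on the stock sheet.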